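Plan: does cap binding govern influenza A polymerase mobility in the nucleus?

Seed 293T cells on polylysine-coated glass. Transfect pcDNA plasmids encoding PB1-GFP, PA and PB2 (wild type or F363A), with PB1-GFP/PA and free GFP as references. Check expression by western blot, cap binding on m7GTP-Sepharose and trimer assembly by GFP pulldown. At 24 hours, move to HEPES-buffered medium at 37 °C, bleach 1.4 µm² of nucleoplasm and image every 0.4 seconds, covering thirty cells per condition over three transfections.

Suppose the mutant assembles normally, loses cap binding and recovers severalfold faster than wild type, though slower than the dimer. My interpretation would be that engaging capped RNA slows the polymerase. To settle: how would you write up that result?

I first wonder whether the faster recovery could be trivial. A mutant that failed to assemble would behave like PB1-GFP/PA, but normal expression and pulldown argue against that. Imaging every 0.4 seconds will undersample free GFP, yet should resolve a severalfold difference between slower complexes. The tag and temperature are shared, so I would trust the mobility difference.

What I can't yet tell is whether lost cap binding causes it. F363 belongs to the aromatic cluster forming the cap pocket, and replacing it with alanine could also loosen the domain or shift the polymerase between conformations. PB2 attaches to PB1 mainly through its N-terminus, so such a mutant could still assemble. It would also fail on m7GTP-Sepharose, giving exactly the same control results as a clean loss of cap recognition.

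That matters because the trimer also binds the serine-5-phosphorylated tail of host RNA polymerase II, which could tether it to slowly moving chromatin. If F363A weakens that contact, recovery could accelerate even if holding capped RNA contributes little. Remaining slower than the dimer doesn't separate these explanations, since either allows residual interactions. Nor would reduced Pol II association alone, because cap binding might itself stabilize that association. I need to remove cap binding by a different route.

I would write that F363A increases the nuclear mobility of assembled polymerase and abolishes detectable cap binding, with the causal link unresolved. I am confident in that description, but a second effect of the mutation is a substantial risk. Before claiming that capped RNA slows the polymerase, I would repeat the photobleaching with another verified cap-binding mutant, such as E361A, and probe the GFP pulldowns for serine-5-phosphorylated Pol II. If both mutants are fast, especially with Pol II association retained, your interpretation becomes persuasive. If the second stays slow, cap binding is probably not the main restraint.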